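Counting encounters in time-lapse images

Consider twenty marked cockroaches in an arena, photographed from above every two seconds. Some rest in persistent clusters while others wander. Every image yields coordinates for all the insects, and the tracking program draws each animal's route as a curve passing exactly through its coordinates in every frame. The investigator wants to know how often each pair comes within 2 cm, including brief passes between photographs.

Evaluate all the curves on one shared time grid that includes the frame times, for example every 0.2 seconds. Calculate pairwise distances at each step, and score a two-second interval once if any distance is within 2 cm. Divide scored intervals by observation time to obtain each pair's rate. Summing the individual steps would make the total depend on the fineness of the grid.

Reconstructed routes sometimes understate contact among clustered animals. This happens when each route is smoothed away from its measured positions, by enough to carry neighbours across the distance threshold. In this arena the curves retain the measured coordinates, and each photograph captures all insects at once. A pair that is close in an image is equally close on the curves, so its rate cannot fall below the frame-based rate. The ordinary calculation can be used directly.

Passes inferred between images remain estimates. If the insects turn sharply within two seconds, film a short sequence at a higher frame rate and thin it to see whether the interval is adequate.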